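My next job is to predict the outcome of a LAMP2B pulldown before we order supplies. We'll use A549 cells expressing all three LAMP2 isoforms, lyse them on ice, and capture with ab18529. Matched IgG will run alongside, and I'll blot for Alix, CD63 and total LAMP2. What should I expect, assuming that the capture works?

Sticky beads are the obvious concern, but the matched IgG will show me any background of that kind.

Less obvious is that nothing in my readout identifies which family member is on the beads. An antibody that accepts a similar protein will enrich that protein's whole complex, and the result will pass for specific binding. In these cells LAMP2A could come along with its CD63 and Alix, hidden within the same total LAMP2 band. I therefore expect that I may see faint bands for both partners even if LAMP2B binds neither, and I'd be tempted to report them.

This is a known weakness of ab18529: it can precipitate substantial LAMP2A, probably because the tails resemble each other. I can't predict how much in A549, as the evidence is qualitative and from a single line. I'll add ab18528 to the order and probe the eluate for LAMP2A itself. I'll also arrange an exon 9A knockout, check its input for LAMP2B and both partners, and repeat the pulldown. Any band that vanishes there depends on LAMP2A.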